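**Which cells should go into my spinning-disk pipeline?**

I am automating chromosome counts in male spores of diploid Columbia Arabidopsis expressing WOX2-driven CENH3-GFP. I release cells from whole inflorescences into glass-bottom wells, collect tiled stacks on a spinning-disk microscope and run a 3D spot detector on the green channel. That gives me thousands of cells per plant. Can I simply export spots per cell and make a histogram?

Restrict the analysis to late uninucleate microspores before you count anything. Select large, vacuolate cells with one decondensed nucleus, and review a sample by eye. Do not select by spot number, since that is your measurement.

Whole inflorescences mix stages. Meiocytes, tetrads and young spores have no visible WOX2-driven signal yet, but they usually have an autofluorescent dot that your detector will accept. It occurs without the transgene and only vanishes at the mid-uninucleate stage, so pooling creates a false peak at one. Dividing cells contribute doublets, while older pollen has diffuse or tightly packed signals.

Success elsewhere has been uneven, so validate the selection. Put buds of increasing age in separate wells, from both normal diploid reporter and nontransgenic plants, and keep acquisition and detection settings fixed. Accept the stage with clear reporter dots and blank nontransgenic cells.

Then score complete nuclei in three replicates of at least 100, and compare histograms with the diploid's. Counts above five indicate gain. Fours may be merged centromeres, so verify losses using meiosis II spreads and tetrad micronuclei.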